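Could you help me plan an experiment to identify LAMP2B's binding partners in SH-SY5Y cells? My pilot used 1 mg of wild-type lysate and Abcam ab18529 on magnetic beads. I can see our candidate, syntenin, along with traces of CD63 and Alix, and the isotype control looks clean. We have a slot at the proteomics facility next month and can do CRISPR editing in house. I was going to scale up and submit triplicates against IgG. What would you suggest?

Blot your ab18529 eluate specifically for LAMP2A before scaling up, and if it is there, repeat the pulldown in LAMP2A-knockout cells before calling anything a LAMP2B partner. This antibody can recover considerable LAMP2A, which brings CD63 and Alix with it and might bring syntenin too. Such passengers would be enriched over IgG in every replicate. The evidence is qualitative and comes from just one human cell line, so measure the problem with your own vial.

1. Prepare one lysate in 0.5% NP-40 and split it evenly among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Wash the beads in 0.15% NP-40.
2. Probe each eluate with both tail antibodies and for syntenin, CD63 and Alix. Regard the ab18529 sample as mixed if it contains LAMP2A. Pan-LAMP2 staining cannot settle this, because the isoforms migrate together.
3. Keeping the bands unsaturated and on the same blots, divide syntenin signal by LAMP2A signal for each isoform pulldown. If the values are close, LAMP2A alone may explain your band. Use this only for orientation, since an antibody bound to a tail can dislodge partners.
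4. For mixed capture, put most of your effort into editing exon 9A. Check that the edited cells have lost LAMP2A but still express LAMP2B and syntenin, and use them for the large preparation. If editing fails, try tagged LAMP2B at about native abundance, keeping the tail unobstructed.
5. Make a LAMP2B-null line as well. Accept proteins that still come down without LAMP2A and no longer come down without LAMP2B. Those lost with the 9A edit depend on LAMP2A.

If your slot arrives before the clones do, submit an ab18528 pulldown alongside the wild-type samples. Keep proteins that favor ab18529 as candidates, and leave shared ones unassigned. Luminal LAMP2 peptides will not reveal which isoform you captured. Until the genetic tests are done, describe hits from a mixed sample as recovered by an antibody that captures both LAMP2B and LAMP2A.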